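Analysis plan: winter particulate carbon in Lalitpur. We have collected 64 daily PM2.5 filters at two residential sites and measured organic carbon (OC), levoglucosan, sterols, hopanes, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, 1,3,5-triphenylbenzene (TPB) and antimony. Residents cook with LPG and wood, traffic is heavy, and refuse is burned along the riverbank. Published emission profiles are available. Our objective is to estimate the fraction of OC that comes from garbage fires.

The usual chemical mass balance omits gas combustion as negligible and trusts TPB to fix garbage burning. However, TPB is only one weighted constraint. Gas emissions can be rich in PAHs, and a garbage profile made to explain those PAHs brings much extra OC with it. Omitting gas worth 1–2% of OC can raise the garbage estimate by roughly half while barely changing fit statistics.

Our base run will therefore include gas, with natural gas standing in for LPG. We will fit TPB, PAHs and odd and even n-alkanes alongside the other organic markers, check collinearity, and inspect the modified pseudo-inverse normalized matrix to identify what drives garbage burning.

We will then remove gas alone and compare every source, marker residuals, R² and χ². Overpredicted TPB will suggest that garbage is absorbing another source. Lower unapportioned OC will not count as improvement.

Finally, we will swap garbage and biomass profiles individually and report the base estimate with its sensitivity range. Evidence on the gas effect's size is limited, so our own reruns will set that range.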